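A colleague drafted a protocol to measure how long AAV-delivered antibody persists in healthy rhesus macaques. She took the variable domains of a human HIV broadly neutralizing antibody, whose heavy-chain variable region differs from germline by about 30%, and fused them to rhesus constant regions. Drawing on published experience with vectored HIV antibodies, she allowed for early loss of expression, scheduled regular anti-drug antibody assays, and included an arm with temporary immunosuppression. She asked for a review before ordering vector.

Early losses of this kind arise when the host recognizes the expressed protein and makes anti-drug antibodies that clear it from serum. Heavy somatic mutation correlates with that response, and rhesus constant regions leave the mutated variable domains exposed.

The reviewer first asked whether the published experience suited this molecule. It can greatly exaggerate the risk when applied to a lightly mutated mouse antibody, which may last for months as a simple rhesus IgG1-LS chimera in intramuscular AAV9 with miR-142 target sites. For such an antibody, he would have suggested starting with a drug-free pilot.

Here, however, the payload is itself an HIV antibody about 30% away from germline. It belongs to the very class that produced the warnings, so her forecast rests on the right precedent. Her endpoint is also antibody persistence, which makes immunosuppression a sensible variable to test.

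He approved the protocol as written. She should sample antibody and anti-drug antibodies together, most frequently during the first two months, and keep her allowance for animals that lose expression.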